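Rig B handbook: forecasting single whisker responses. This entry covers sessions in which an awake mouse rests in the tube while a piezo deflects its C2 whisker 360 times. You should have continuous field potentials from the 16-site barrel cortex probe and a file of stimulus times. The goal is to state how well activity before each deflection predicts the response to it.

1. Withhold 30% of trials, so tuning cannot flatter the score.
2. Use one layer 4 site, because additional sites rarely help.
3. Divide band power by 1–50 Hz power over two prestimulus seconds. Vary lower cutoffs from 1 Hz and upper cutoffs across 5–40 Hz at least, because the anesthesia-derived 1–5 Hz can forfeit a third of predictable variance.
4. Predict responses from onset level and each ratio, choosing by five-fold cross-validation per session, because optima vary.
5. Report withheld variance explained with its band, since the score depends on it.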